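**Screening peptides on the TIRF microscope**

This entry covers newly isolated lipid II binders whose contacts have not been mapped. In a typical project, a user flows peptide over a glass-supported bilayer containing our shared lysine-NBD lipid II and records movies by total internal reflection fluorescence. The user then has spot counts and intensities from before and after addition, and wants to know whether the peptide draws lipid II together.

1. **Replace the shared stock with a tail-labelled probe.** Dye on the lysine can suppress clustering by peptides that engage the stem, and no optics can detect clusters that never form. Keep the shared stock for ligands shown to ignore the stem in membranes. Neither a micelle model nor a flexible lysine meets that standard, because the backbone may still be bound.

2. **Build the precursor.** Phosphorylate omega-azido undecaprenol and incubate it with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. This places the attachment point far from the headgroup.

3. **Attach the dye.** Mix 0.1 mM azido-lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. React overnight at room temperature, covered to prevent bleaching. Purify on DEAE cellulose to remove free dye, and measure phosphate to obtain the concentration.

4. **Record the movies.** Start with about 0.4 mol% probe in DOPC and excite at 488 nm. Include an untreated bilayer, because adhering vesicles also look like spots.

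5. **Question a blank field.** Compare both label positions, and measure binding to labelled and native lipid II. A tail dye could hinder peptides that contact the tail, and our preference for it rests on qualitative evidence from a single ligand.

6. **Confirm without dye.** Normal binding can coexist with failed assembly. Scan bilayers containing 1 mol% native lipid II by atomic force microscopy, or measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled peptide at 0.5 mol%, which limits crowding contacts. Include membranes without lipid II to reveal unrelated aggregation.

7. **Test more realistic conditions.** Pure DOPC can support structures that bacteria do not show. Use 1:1 DOPC/DOPG with and without 1 mM calcium, and check whether assembly starts near the minimum inhibitory concentration. Spots alone establish neither peptide oligomers nor a killing mechanism.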